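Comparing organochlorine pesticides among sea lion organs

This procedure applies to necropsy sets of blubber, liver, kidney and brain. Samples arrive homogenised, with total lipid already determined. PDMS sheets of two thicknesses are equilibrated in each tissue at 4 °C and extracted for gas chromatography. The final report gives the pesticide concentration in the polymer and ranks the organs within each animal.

It is customary to divide the extracted amount by sheet mass, but this counts pesticide in absorbed lipid as pesticide in polymer. Results run roughly 5–30% high, depending on the organ.

1. Record each solvent-cleaned, dry sheet's mass, m. Use a microbalance, because gains may be fractions of a milligram.
2. After equilibration, wipe, briefly water-rinse, dry and reweigh it, since surface residue would count as lipid.
3. Calculate f, the gain divided by m, for that sheet alone. A batch average hides organ differences of twofold or more. Total lipid is no substitute, as lean kidney typically gives about double the gain of fattier brain.
4. Report C = A/[m(1 + Kf)], which removes the lipid's share. A is the blank-corrected amount, and K is the compound's lipid/PDMS partition coefficient (about 23 if unavailable).
5. Include blanks and replicates, because weight only approximates lipid and the organ pattern is sparsely documented.
6. Confirm that both thicknesses give the same C, which indicates equilibrium. Then rank organs with and without correction to reveal any sensitive conclusions.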